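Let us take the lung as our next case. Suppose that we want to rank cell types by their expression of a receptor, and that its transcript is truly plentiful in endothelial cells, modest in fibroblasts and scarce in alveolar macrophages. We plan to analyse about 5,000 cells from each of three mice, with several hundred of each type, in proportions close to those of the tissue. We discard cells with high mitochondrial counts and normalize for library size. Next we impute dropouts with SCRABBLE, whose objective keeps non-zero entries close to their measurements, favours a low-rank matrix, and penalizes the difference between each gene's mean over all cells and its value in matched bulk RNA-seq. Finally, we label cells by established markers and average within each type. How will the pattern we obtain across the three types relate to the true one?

SCRABBLE draws on three kinds of information. The non-zero measurements anchor each cell to what we observed, the low-rank term lets cells with similar expression inform one another's missing values, and the bulk term adjusts each gene's overall level. Major cell types differ across hundreds of genes, so their distinctions are among the strongest patterns in the matrix and are the ones a low-rank approximation retains best.

We might wonder whether a whole-tissue reference would pull every cell towards the same profile. For that to happen, the penalty would have to act on each cell's departure from bulk. It acts only on the mean over all cells, which can be matched perfectly well with high endothelial values and low macrophage values. Flattening those differences would also worsen the fit to the measured counts. Moreover, because our cell proportions resemble those of the tissue, the true expression pattern should already agree reasonably well with the bulk value, leaving little discrepancy to correct.

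We therefore expect to recover the true order, with endothelial cells highest, fibroblasts intermediate and alveolar macrophages lowest. Filling in zeros may raise the macrophage average a little, so the fold differences need not be exact. With several hundred cells of each type, however, the averages will be stable, and we should see the same ranking in each of the three mice.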